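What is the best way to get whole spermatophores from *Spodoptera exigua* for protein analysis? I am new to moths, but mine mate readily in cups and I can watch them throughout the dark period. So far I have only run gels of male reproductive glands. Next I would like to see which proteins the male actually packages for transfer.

Most people would wait until mating ends and open the female, but her proteins may then accompany his, even after rinsing. You can get a whole spermatophore without doing that, because the male keeps building it after she has gone.

Give virgin pairs five minutes of coupling, then coax them apart. House him somewhere clean, watch until the spermatophore is finished and take it with clean forceps. Snap-freeze it immediately and use protease inhibitors when extracting, since protein cleavage still occurs, apparently through enzymes he supplies himself.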